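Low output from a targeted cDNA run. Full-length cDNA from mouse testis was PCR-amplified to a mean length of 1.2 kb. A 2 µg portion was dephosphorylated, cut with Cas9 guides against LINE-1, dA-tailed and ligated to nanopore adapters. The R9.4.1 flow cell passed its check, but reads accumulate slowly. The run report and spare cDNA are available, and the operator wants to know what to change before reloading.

**Diagnosis.** Open the pore activity plot. If over half the available pores show adapter and under a tenth are reading strands, suspect the ends of the background cDNA.

**Cause.** Picomoles of ends ≈ 3 × micrograms ÷ mean length in kilobases. This input has 5 pmol, which is 25 times as much as an equal mass of 30 kb DNA. Phosphatase spares the 3′ hydroxyls. After tailing, these probably join the adapter's phosphorylated strand, leaving its motor-bearing strand unligated. Such adapters survive cleanup, even with Short Fragment Buffer, and occupy pores without delivering inserts.

**Remedy.** The first step matters most.

1. Block existing 3′ ends by incubating 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate for 20 minutes at 75 °C and bead-purify.
2. Treat with heat-labile phosphatase for 30 minutes at 37 °C, then heat for five minutes at 80 °C.
3. Cut with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
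4. Remove Cas9, which otherwise shields one cut end, with thermolabile protease for 10 minutes at 56 °C. Inactivate for 15 minutes at 70 °C, adjusting both conditions for your enzyme. Expect roughly fourfold more data from this step alone.
5. Add dA tails, ligate adapters, and clean with 0.4× beads and Short Fragment Buffer.

**Verification.** Adapter should be nearly absent during the first half hour. If it persists, suspect incomplete blocking. Mostly empty pores instead suggest too little adapted target. Compare reads per available pore per minute with the failed run, and confirm that reads leave each cut in both directions.

The evidence is limited to abundant human repeats on R9.4.1, so test one library first. Small gene panels may yield much less.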